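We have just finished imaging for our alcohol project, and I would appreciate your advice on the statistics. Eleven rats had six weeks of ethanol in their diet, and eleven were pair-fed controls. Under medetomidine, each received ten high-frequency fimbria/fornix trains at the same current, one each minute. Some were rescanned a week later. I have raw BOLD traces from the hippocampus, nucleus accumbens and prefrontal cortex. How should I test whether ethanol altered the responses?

The same stimulation produces a prolonged first hippocampal response in only about half of sessions, probably through afterdischarges, and those sessions stay different. Their second and third responses look smaller, their late hippocampal responses are larger, and prefrontal activation may be weaker. Removing the first train or resetting baselines cannot undo that.

Pooling displaces your group difference by (p1 − p2) × D, where p1 and p2 are the groups' prolonged fractions and D is the amplitude difference between states, estimated from controls. At your sample size, chance alone typically contributes about 0.2 × D either way. I would proceed as follows.

1. Normalize hippocampal traces to their initial baseline, and avoid filtering out sustained rises.
2. Before any averaging, have someone unaware of diet classify each first response as brief or prolonged, cutting between the two clusters of recovery times. This matters most. Classify rescans independently, since animals can switch, and don't force a split on a single pattern.
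3. Give every region its session's hippocampal label, even if the accumbens recovers promptly.
4. Report state counts by diet, alongside the comparison of all animals. An ethanol effect on afterdischarge probability would be a result itself and could bias within-state tests. Your sample cannot rule one out.
5. Calculate each response as 100 × (signal / baseline − 1), with the previous 12 seconds as baseline.
6. Average trains five to ten, and examine the first on its own. Analyse rescans separately so each rat contributes one value per region.
7. Fit amplitude ~ diet × state, expecting five or six rats per cell. If only the prolonged class is large enough, compare within it and limit your claim accordingly.
8. Repeat for time to peak, which can change independently of amplitude.

Finally, check that the spread after train one narrows within classes and that your conclusion survives leaving out borderline sessions. Support for this approach comes from small medetomidine-sedated groups, so confirm the afterdischarges with field recordings if possible.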